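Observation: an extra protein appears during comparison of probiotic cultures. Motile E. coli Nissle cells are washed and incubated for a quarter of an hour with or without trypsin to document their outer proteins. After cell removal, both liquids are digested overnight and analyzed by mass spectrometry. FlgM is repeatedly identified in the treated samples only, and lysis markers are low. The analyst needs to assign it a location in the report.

A quick subtraction would wrongly assign FlgM to the cell surface. It is a soluble exported regulator, and trypsin can change how much of it is released or recovered, so the untreated sample need not contain it even after overnight digestion. To correct the report, classify all identifications as surface-anchored, secreted or cytoplasmic, and only then compare treatments. Enter FlgM as "secreted, protease-dependent recovery." Do not call the control faulty or claim that its cells secreted nothing. This behavior is inferred for E. coli from Salmonella, and immunoblots of pellets and supernatants can help check it.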